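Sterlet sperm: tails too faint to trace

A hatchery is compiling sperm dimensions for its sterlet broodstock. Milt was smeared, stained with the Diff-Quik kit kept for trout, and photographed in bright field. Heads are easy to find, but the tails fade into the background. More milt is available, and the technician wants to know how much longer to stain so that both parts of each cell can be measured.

Such images arise when a staining schedule is carried over from another species and leaves the thin tail with too little color. Longer dips are risky. In the related Russian sturgeon, Diff-Quik swells heads despite fixation, as does plain eosin, and dips brief enough to spare the head leave the tail barely visible. Your heads may already measure too large, however uniformly the slides were handled.

Try Spermac on a few new smears:

1. Immerse them in the kit's fixative for 5 minutes.
2. Air-dry at 37 °C for 15 minutes.
3. Give them 1 minute each in solutions A, B and C, washing in tap water after each.
4. Air-dry and photograph at 1000×.

Support for this schedule is limited and comes from Russian sturgeon, so first compare your stained heads with unstained sterlet cells or sterlet electron microscopy values. Rounder or much wider heads suggest swelling, while unexpectedly short tails suggest unstained tips. If the slides pass, measure about 30 cells per male. Whenever retiming a stain merely exchanges one fault for the other, replace the stain.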